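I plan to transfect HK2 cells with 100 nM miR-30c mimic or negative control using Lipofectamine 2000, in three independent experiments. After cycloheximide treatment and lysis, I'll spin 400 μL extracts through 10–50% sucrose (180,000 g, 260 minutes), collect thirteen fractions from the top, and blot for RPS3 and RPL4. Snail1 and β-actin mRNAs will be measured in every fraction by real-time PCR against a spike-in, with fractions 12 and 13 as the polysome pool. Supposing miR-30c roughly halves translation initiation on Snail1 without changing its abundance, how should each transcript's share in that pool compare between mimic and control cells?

Fractions 12 and 13 are the very bottom of the gradient, so your pool captures the heavily loaded end of each transcript's distribution. Snail1 has a coding region of only about 800 nucleotides and carries a handful of ribosomes. Halving initiation with elongation unchanged roughly halves that load, so a message carrying six would now carry about three and sediment noticeably higher.

Could the bottom fractions hold aggregates or other heavy particles instead of polysomes? RPS3 and RPL4 blots alone wouldn't distinguish them. But to hide the shift, such particles would have to carry most of the pool's Snail1 mRNA, or gain it with the mimic as fast as polysomes lose it. In an ordinary cleared, cycloheximide-treated lysate, translated messages sediment this far mainly because of their ribosomes, and both groups share the same transfection and handling. A modest background would slightly soften the difference without changing its direction.

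Snail1's share in fractions 12 and 13 should therefore be lower with the mimic, with the missing RNA appearing in lighter fractions and the spike-corrected total staying about the same. The share need not fall by exactly half, because that depends on where the starting distribution lies relative to your cutoff. β-actin's share should be essentially the same in mimic and control cells, indicating selective repression of Snail1.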